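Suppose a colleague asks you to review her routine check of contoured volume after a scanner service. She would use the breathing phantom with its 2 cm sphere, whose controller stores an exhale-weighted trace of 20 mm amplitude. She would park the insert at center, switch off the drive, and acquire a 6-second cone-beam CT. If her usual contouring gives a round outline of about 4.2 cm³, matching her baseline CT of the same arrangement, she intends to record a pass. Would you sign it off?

Compare her contour with the volume of the sphere itself, because the drive is off during the scan. A sphere of radius 1 cm occupies (4/3)π × 1³, or about 4.2 cm³. Her reading would agree with both the geometry and the baseline.

A target-sized outline deserves suspicion when a small target is making large, exhale-weighted excursions during a fast acquisition. The contourable envelope can then collapse, hiding most of the path. In that case, a reviewer should ask for 4DCT or a scan of about 60 seconds before accepting an internal target volume.

Here the trace is merely stored in the controller. The sphere occupies one position in every projection, so there are no briefly visited positions to lose. The fast scan is the right choice for a stationary target, and an extra slow scan would add time and imaging dose without answering any open question.

She should record the acquisition and contour settings as usual, and confirm that the volume and diameter meet the local tolerances. With those readings, sign off the check as a pass.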